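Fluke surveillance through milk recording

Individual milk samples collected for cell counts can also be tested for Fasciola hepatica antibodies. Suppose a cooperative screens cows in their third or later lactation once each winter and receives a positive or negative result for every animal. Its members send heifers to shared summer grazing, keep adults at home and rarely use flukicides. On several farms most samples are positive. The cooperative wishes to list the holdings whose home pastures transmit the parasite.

Milk antibodies, like those in serum, do not date an infection. A small remnant of the flukes acquired on shared grazing can apparently keep many untreated cows positive through several lactations. A mostly positive herd may therefore have safe home pastures.

Obtain each farm's grazing and dosing history, dry periods included, and recover the numerical assay readings. Before turnout, add milk from first-lactation cows and serum from second-season heifers, keeping the two sample types on separate scales. Examine cow faeces for coproantigen or eggs, then graph the readings by age. Moderate antibodies that fade in older groups, with little egg shedding, point towards persistence. Sustained high antibodies with strong coproantigen and several shedders point towards adult reinfection.

The evidence for these patterns is limited, and no validated cutoff separates them. Before listing a holding, retest its initially negative cows at housing and examine their faeces in winter or spring. List it if they convert with no exposure elsewhere. Continued negative results indicate low risk only for the seasons observed.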